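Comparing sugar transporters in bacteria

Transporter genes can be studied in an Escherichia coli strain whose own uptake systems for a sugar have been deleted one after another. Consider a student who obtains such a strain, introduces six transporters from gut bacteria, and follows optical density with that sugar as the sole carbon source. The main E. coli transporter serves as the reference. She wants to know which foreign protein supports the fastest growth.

Her first task is to test the strain. Successive deletions can leave unintended damage that restricts growth however much sugar enters, so modest and excellent transporters both match the reference. She should grow the reference and its wild-type ancestor in identical medium, obtain each growth rate µ as the exponential-phase slope of ln(OD) over time, and calculate µ(reference)/µ(ancestor). Expression level and plasmid burden can lower this fraction. A very low value with tied candidates, however, calls for remaking the deletions in a healthy ancestor, repeating the check, and only then comparing all six.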